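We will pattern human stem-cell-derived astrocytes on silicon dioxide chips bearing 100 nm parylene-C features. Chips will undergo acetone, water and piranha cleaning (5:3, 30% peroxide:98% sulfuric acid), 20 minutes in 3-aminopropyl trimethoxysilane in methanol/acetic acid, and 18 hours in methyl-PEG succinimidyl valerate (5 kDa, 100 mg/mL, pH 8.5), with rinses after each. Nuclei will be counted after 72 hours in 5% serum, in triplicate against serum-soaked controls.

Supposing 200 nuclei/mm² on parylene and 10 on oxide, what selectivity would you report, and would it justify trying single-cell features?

I'll follow the PEG first, since both surfaces meet every reagent. Piranha leaves the oxide rich in silanols, the silane anchors amines there, and the succinimidyl ester couples PEG to them. Hydrolysed and unreacted PEG leaves in the rinses. Could some stay on the parylene? Native parylene-C has neither hydroxyls nor amines, and although piranha may oxidise it slightly, I'd expect far fewer anchors than on oxide. Repelling cells takes a fairly dense PEG layer, and 200 nuclei/mm² tells me that any stray grafting has left the parylene amply adhesive.

Next I follow the cells. They land on both materials, while serum proteins adsorb mainly to the parylene. Those landing on PEG can wash away or migrate onto features, and attached cells may divide. The final count combines these processes, but all contribute to the pattern I actually want at 72 hours.

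What does counting nuclei leave out? An astrocyte can keep its nucleus on parylene while extending processes across oxide. That could matter on small islands, but with so few cells established on the background, I see it as something to measure in the next trial.

I would report 20:1 parylene-to-oxide selectivity by nuclear density at 72 hours, equivalent to a 95% lower density on oxide, alongside the ratio for the serum-soaked controls. Yes, that justifies trying single-cell features. Since 200/mm² corresponds to 5,000 µm² per cell, I'd test island sizes bracketing roughly 70 µm square, scoring empty, single and multiple occupancy and using a cytoplasmic stain to assess confinement.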